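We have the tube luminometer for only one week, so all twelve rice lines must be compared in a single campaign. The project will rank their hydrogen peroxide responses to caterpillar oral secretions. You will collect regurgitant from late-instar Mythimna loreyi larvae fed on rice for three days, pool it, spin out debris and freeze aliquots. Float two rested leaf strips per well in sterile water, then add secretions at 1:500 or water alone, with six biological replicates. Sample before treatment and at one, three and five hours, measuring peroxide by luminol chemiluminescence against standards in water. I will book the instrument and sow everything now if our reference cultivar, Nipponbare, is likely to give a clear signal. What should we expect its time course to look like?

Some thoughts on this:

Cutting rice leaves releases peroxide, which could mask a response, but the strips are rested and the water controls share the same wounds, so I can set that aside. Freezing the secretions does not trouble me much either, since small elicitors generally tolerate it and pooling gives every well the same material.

What else does that material bring with it? Spinning removes only debris, so soluble compounds from the larva and its meal will enter the luminol reaction. Calibrating against water assumes that they leave light output unchanged. Plant phenolics and other antioxidants can interfere with such chemistry, so a responding leaf might appear silent.

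A five-hundredfold dilution could plausibly remove the problem or leave it intact, and here argument has to give way to what little has been shown experimentally. Crude secretions from this species remain suppressive at that strength, and treated rice strips can show no detectable increase. The responsible compound is unknown, but the fraction retained after dialysis interferes much less and still elicits a burst.

My forecast is little or no rise at one, three or five hours, and I am confident enough to advise delaying the campaign. Prepare dialysed secretions using a 3.5 kDa cut-off and apply them at about 1:100, recognising that small elicitors may be lost. Before booking, use any available luminometer to verify recovery of a 2 µM peroxide spike and a clear Nipponbare response.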